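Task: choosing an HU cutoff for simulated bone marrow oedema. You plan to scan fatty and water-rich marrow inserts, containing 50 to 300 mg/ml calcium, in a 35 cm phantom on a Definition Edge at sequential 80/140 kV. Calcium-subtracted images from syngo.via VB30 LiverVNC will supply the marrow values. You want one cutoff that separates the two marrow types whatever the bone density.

Correct the subtraction before choosing a cutoff. At this size, LiverVNC's default iodine beam-hardening correction leaves calcium behind, so dense bone can pass for watery marrow. Smoothing will not remove this bias.

Set the correction to off. Using the same phantom and scan mode, image several calcium concentrations in one base material and enter the slope of low-energy versus high-energy HU as the ratio. A head-sized calibration can shift dense inserts by about 60 HU. Regenerate the images with your 35 cm ratio, and derive the cutoff from those.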